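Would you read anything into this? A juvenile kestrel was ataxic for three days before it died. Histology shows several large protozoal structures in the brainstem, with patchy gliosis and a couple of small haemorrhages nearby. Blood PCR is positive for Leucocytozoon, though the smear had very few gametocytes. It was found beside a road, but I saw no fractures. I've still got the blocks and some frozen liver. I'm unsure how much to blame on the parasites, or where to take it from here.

Yes, I'd take it seriously. Brainstem parasites with nearby gliosis and haemorrhage are a plausible cause of the ataxia, and few gametocytes doesn't argue against that, since tissue stages can cause disease at low parasitaemia. For now I'd call them a probable contributor, because blood PCR doesn't identify the structures.

Start with more levels through the brain. Damage centred on parasites, especially ruptured ones, strengthens the case. Look for cytomeres and an enlarged host nucleus, and check heart, lung, liver, spleen and kidney. Then use in situ hybridization or PCR and sequencing on the brain block, covering Haemoproteus and Plasmodium too. If the morphology doesn't fit, test for Sarcocystis and Toxoplasma. If they are Leucocytozoon but lack that nucleus, they might be clusters of small meronts blocking vessels, which can mimic megalomeronts. Smooth muscle actin in the wall, together with a cellular lining and vascular branches, would support that.

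Trauma remains possible without fractures, and an ataxic bird is more likely to be hit. Meningeal or eye haemorrhage, or bleeding away from the parasites, would support it. Well-developed gliosis would suggest a lesion older than three days.

Before handling more tissue, arrange avian influenza testing, plus West Nile and Usutu if they occur locally. Brain is best, though the frozen liver is usable. Save some liver for lead and anticoagulant rodenticides. If those are negative and the lesions follow confirmed parasites, I'd report leucocytozoonosis as the likely cause of death.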